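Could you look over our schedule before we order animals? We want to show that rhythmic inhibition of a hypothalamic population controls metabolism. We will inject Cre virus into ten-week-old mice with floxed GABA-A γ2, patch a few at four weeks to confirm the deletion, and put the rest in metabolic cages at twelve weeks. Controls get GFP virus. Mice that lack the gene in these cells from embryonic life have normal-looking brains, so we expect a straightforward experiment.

Build the schedule around cell survival. Adult γ2 deletion can look like clean disinhibition at four weeks and destroy neurons by eight to twelve, just when you plan to measure. Your embryonic knockouts may have compensated, so they offer no reassurance. The evidence is largely qualitative and comes from one nucleus, so establish your own time course.

1. Look up your region's lesion phenotype and list it as a competing prediction.
2. Reserve mice at four, eight and twelve weeks for cleaved caspase-3 staining and neuron counts independent of the reporter. Patching samples only survivors. Add Cre-injected wild types to detect vector toxicity.
3. Start metabolic measurements early, and compare their onset with that of degeneration. Once cells die, you cannot attribute the phenotype specifically to signaling.
4. Test rhythmicity by combining the floxed allele with a Rosa26 lox-stop-lox γ2 copy and injecting Cre in adulthood.
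5. Confirm near-normal protein that is constant across four times of day, inhibitory currents that persist without a day–night difference, and survival through the endpoint.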